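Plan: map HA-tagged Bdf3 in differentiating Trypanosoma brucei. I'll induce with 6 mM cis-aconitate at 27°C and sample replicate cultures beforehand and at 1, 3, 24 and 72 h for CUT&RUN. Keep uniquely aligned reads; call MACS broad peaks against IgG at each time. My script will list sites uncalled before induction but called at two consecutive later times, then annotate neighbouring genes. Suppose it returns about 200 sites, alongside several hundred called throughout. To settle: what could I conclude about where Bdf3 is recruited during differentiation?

MACS turns continuous enrichment into a yes-or-no call that depends on depth, background and the IgG sample at each time. A site with steady, modest occupancy can fall just below threshold once and just above it later. My list needs only one miss at baseline, followed by two consecutive hits among four time points. Requiring two hits removes some noise, but every comparison shares that baseline, so a weaker uninduced library could produce much of the list.

The 200 sites are therefore candidates, and I can't yet conclude that Bdf3 is recruited to them or read meaning into their neighbouring genes. The several hundred called throughout support persistent binding, though its strength may change.

I'll merge peaks from all times, count fragments per region in each replicate, normalise (ideally to a spike-in), and test each time against baseline with false discovery control. I'll also inspect the uninduced and IgG tracks. Only sites showing a reproducible rise, absent from IgG, will count as recruitment, and there may be far fewer than 200.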